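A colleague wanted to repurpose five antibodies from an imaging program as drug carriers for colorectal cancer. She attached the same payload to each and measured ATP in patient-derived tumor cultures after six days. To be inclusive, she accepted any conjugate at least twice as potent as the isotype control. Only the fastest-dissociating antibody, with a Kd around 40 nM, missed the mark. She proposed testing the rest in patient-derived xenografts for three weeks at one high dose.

The twofold rule sounds inclusive, but it may have removed the best carrier. Nonspecific uptake and free payload can kill cultures while a moderate binder remains mostly unbound. She should estimate occupancy as C/(C + Kd), with C equal to the isotype IC50. A low value makes that rejection uninformative. In tissue, quick release may reduce both trapping near vessels and clearance through the target.

She should restore the fifth conjugate if its quality is good, it internalizes, and it binds cells specifically in a titration extending well above Kd. The same requirements apply to the others.

The animal proposal also needs revision, because a high dose and an early finish hide differences. She should match drug loading and molar doses, include the isotype, descend in roughly threefold steps, and monitor regrowth for six to seven weeks. Durable low-dose control and tolerability should decide.

The moderate-affinity advantage has only narrow support. Tumor IgG staining at 24–72 hours and at least three weeks of blood measurements will test the explanation here.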